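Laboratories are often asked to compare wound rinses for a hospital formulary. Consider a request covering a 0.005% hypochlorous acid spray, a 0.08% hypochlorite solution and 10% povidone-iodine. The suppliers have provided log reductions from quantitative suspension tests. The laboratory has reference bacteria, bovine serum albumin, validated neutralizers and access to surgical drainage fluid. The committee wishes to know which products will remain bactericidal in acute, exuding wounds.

Retest the products with a load rich in peptides and low in albumin. Exudate carries protein breakdown products that probably react with chlorine more readily than folded albumin. The standard clean load can consequently exaggerate killing by several logs, and a spray this weak may pass yet be inactive in exudate. The dirty load can underestimate killing despite its realistic protein content, probably because erythrocytes quench too much chlorine. Povidone-iodine at 10% is little affected, so the load can distort the ranking.

1. Make sterile broth from 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, at pH 7.2.
2. Prepare the inoculum in this broth. This is the decisive step, since ordinary diluent supplies just 1 g/L peptone.
3. Combine 0.5 mL of inoculum with 0.5 mL of 3 g/L albumin, omitting erythrocytes, and wait two minutes.
4. Add 4 mL of product, bringing peptone to 2 g/L and albumin to 0.3 g/L.
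5. Neutralize and plate after 1, 5 and 15 minutes to distinguish delayed killing from lost activity.
6. Include standard clean and dirty tubes to identify load-sensitive products.
7. Prepare reference tubes with bacteria in ordinary diluent and pooled, centrifuged, sterile-filtered exudate in place of albumin. Never mix acute and chronic pools, and note any dilution at collection.
8. Choose a product that kills only partly, because total kill or total failure conceals disagreement. Plot each paired difference in log reduction (artificial load minus exudate) against the pair's mean. Report the mean difference, its confidence interval and the limits of agreement (mean ± 1.96 standard deviations). A positive mean signals overstated efficacy, and a wide interval covering zero does not establish equivalence.

The last two steps matter because the recipe rests on little evidence. It approximates equally diluted acute exudate, may understate killing in diluted chronic exudate, and has not been validated for undiluted exudate, bleeding wounds or biofilms.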